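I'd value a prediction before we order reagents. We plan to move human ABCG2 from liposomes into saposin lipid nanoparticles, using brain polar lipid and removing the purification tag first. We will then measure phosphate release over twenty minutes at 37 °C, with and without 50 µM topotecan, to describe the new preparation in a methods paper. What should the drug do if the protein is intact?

You are changing what holds the protein, and then judging it by a ratio whose denominator may change too. A transporter's drug-free rate can depend strongly on the material around it. If that rate climbs past the speed at which it can process a given cargo, adding the cargo lowers ATP use, with nothing wrong in the protein.

Should saposin particles have that effect, your topotecan ratio would drop below one. You might then report that the scaffold damages ABCG2, or abandon a useful preparation.

I can't give you the direction for saposin, but this reversal does occur in MSP1D1 nanodiscs. Topotecan stimulates in liposomes and slows hydrolysis in the discs, while the smaller estrone-3-sulfate still stimulates, showing that their high basal rate leaves headroom. Topotecan probably makes the transporter slower to close. The evidence is narrow, and lipid differences may contribute as well as the scaffold.

Order estrone-3-sulfate and an inhibitor such as Ko143 too. On one preparation, compare no drug, each substrate at 50 µM and the inhibitor, using 2 mM ATP and 10 mM MgCl₂. Run liposomes alongside, with lipids matched as closely as possible, and tabulate absolute rates. If topotecan goes down while estrone-3-sulfate goes up, confirm it with a concentration series on new particles, and describe it as a substrate response that depends on reconstitution.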